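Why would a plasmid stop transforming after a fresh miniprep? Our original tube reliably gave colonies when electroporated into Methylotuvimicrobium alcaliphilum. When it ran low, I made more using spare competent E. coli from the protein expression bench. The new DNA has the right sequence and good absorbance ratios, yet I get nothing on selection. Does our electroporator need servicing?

Look up those spare cells first. Expression strains are often BL21 derivatives, which have Dam methylase but naturally lack Dcm. Plasmid without Dcm methylation can fail completely in M. alcaliphilum, and neither routine sequencing nor absorbance will reveal the difference. The recipient may cut sites that methylation would cover, although that is unproven.

Move the plasmid into a Dam⁺ Dcm⁺ host such as DH10B or TOP10 and purify it again. Do this even if you cannot identify the borrowed strain. Stay away from JM110 and INV110, which lack both marks.

Then split one batch of recipient cells four ways. Give them equal amounts of the remade plasmid, the failing preparation or a known replicating vector from the new host, and give the fourth portion no DNA. Compare colonies / (micrograms of DNA × fraction plated) over about three runs, with PCR confirmation. This check is worthwhile because the evidence is sparse and the warning about BL21 rests on its genotype. If even the known vector fails, turn to your cells, settings and instrument.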